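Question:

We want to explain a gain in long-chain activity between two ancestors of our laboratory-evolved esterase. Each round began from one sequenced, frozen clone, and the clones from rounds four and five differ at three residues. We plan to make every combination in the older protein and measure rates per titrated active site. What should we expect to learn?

Best answer:

Unequal expression won't mislead you, since you are counting active sites.

This resembles ancestral reconstruction, where several assays can agree because all inherit one mistaken history. There, sparse sampling can compress later, independent gains into an ancient substitution that works in the assay but never occurred on the branch. That error requires the ancestors to be inferred. Yours were frozen and sequenced, so you know that all three changes arose in that interval.

Go ahead with the three singles and three doubles, alongside both parents. The triple is simply the younger protein. Expect either one dominant substitution or contributions from several, possibly interacting. Whichever accounts for the gain can be reported as its historical cause.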